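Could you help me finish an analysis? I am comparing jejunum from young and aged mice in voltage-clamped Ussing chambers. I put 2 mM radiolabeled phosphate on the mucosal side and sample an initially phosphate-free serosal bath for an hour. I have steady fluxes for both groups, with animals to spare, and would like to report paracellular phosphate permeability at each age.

Use the spare animals to measure serosal-to-mucosal flux at both ages. Move the 2 mM phosphate and its label to the serosal bath, leave the mucosal bath without phosphate, and hold zero voltage. A thinly expressed carrier working at capacity can still account for much of your absorption, so an age difference in transport could masquerade as leakier junctions.

For each age, calculate the forward-to-reverse ratio and its confidence interval. Diffusion predicts one. If forward flux is higher, the surplus estimates active transport, and the ratio tells you how much the forward calculation would exaggerate permeability.

Report reverse flux divided by donor concentration. Flux in nmol/cm²/s divided by 2,000 nmol/cm³ gives cm/s. This still runs high if the tissue secretes phosphate or has crushed edges.

Then check near 70 mM in pH 6 Ringer, where diffusion should dominate and the directions should converge, although that concentration is unphysiological. There is too little evidence to assume an active fraction at either age, and naming the carrier would take an inhibitor or knockout.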